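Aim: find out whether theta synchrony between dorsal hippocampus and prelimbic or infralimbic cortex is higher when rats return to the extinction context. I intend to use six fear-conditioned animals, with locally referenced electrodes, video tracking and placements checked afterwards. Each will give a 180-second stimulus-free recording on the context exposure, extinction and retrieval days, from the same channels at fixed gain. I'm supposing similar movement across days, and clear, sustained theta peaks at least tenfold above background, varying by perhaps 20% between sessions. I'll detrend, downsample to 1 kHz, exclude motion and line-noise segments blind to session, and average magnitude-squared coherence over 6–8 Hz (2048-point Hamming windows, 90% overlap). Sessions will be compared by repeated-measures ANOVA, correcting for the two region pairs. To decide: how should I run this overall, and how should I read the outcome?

Let's start with what could raise coherence without better phase alignment. Multiplying a signal by a constant cancels out, so theta power matters mainly through its size relative to background. With independent noise, measured coherence is roughly the true value multiplied by S/(S+1) for each channel, where S is the signal-to-background power ratio. At ten in both channels, that factor is 0.83. At eight it is 0.79, and at twelve it is 0.85. For a true coherence of 0.5, a 20% power change therefore moves our estimate by only about 0.02. Shared bursts could also weight the result, but sustained theta leaves little room for that. Power could explain a tiny shift, but hardly one near 0.1.

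Next we ask whether movement or a shared signal could imitate coupling. Local references limit common pickup, and we have similar movement across days, with video to confirm it. Neither is a likely source of a session difference here.

Then we check the estimator. Our windows last about two seconds, giving bins about 0.5 Hz apart. Overlapping windows aren't independent, but 180 seconds holds nearly 90 non-overlapping ones, so upward bias is roughly 0.01 or less. Modest differences in excluded time will barely matter.

So we run it as planned, with one coherence value per rat, session and region pair, and the corrected repeated-measures ANOVA followed by paired contrasts against first exposure. If coherence is consistently higher on return, by more than a couple of hundredths, we read that as increased hippocampal–prefrontal theta synchrony for that pair. The extinction-day baseline reflects a return before extinction training, and the retrieval baseline a return after it. Whether memory causes the increase is a further question, and a null result in six rats excludes only effects outside its confidence interval.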